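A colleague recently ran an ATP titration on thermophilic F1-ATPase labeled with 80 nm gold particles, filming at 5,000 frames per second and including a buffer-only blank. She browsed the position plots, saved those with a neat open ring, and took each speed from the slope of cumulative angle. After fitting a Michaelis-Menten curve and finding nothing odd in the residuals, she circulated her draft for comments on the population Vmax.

My main concern is the browsing step. Neat rings can be a small, slow subset of the turning molecules, and a proportional loss of speed leaves the residuals and Km looking fine. A shortfall of around a fifth is possible, though that figure rests on little evidence. Running her angle script on the rejects would not help, as it drops turns when noise crosses the center.

She should return to all single, continuously tracked particles and let the spectrum of x + iy identify and time the rotors. With forward power F and reverse power R, she can score each by sum(F − R)/sum(F + R), from 10 Hz (or 5% of typical speed, if lower) to 2,500 Hz. A Gaussian fitted to F − R over the longest pause-free stretch gives speed at its center. Reasonable opening minimums are 0.15 for the whole track, 0.2 for that stretch, and 80% of the difference area explained, tightened until the blank yields almost nothing.

She should then refit the means and compare spectral speeds of rings and recovered rotors. Until then, the draft should say that Vmax may be underestimated.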